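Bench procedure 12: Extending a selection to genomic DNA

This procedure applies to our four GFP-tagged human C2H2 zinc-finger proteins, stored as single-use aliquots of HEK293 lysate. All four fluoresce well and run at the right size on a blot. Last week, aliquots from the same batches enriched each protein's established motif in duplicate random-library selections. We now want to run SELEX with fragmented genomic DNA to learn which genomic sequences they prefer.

Rejecting these stocks because they came from human cells would waste working protein. Source matters when a zinc-finger preparation is untested, because lysate often yields no motif despite good expression, and wheat germ extract is then the better starting point. These batches have already enriched the right motifs in duplicate, so use them as planned.

1. Thaw a fresh aliquot for each cycle, so that the protein matches the material already tested.
2. Prepare 1 µL of anti-GFP protein G bead slurry per selection. Block beads and plates with BSA for 15 minutes and wash, to limit background.
3. Capture for one hour at room temperature, then wash to clear the lysate.
4. Add the genomic library for one hour in mild pH 7 buffer with about 140 mM KCl and zinc to keep the fingers folded. Wash extensively.
5. Follow each amplification with one cycle using fresh primers and nucleotides, then mung bean nuclease, to reduce single-stranded artifacts.
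6. Sequence replicates and check that enriched fragments carry the established motifs, which confirms specific selection.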